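Run carboxyfluorescein efflux assays in Trypanosoma cruzi epimastigotes at 37°C

T. cruzi epimastigotes grow at 27°C, so that is the natural temperature for measuring ABCC-like efflux by flow cytometry. Yet in the Y strain, probenecid, indomethacin, azide and iodoacetic acid shift few cells into the carboxyfluorescein-retaining gate at 27°C, and transport is easy to miss. At 37°C, the same treatments shift about a third to a half of the cells, roughly three to eight times as many.

Load cells with 5 µM carboxyfluorescein diacetate in glucose-containing RPMI for 30 minutes, then allow 30 minutes of efflux in dye-free RPMI, with the transport inhibitor present throughout. Run both steps at 37°C, with a parallel 27°C arm to describe transport at the growth temperature. Gate each arm against its own control.

Use 7.5 mM probenecid or 600 µM indomethacin, and include 200 µM MK-571, the most effective of the three at both temperatures. Avoid 900 µM indomethacin and 300 µM MK-571, which are toxic over 24 hours.

Dye loss is at least partly energy-dependent export, so cutting the energy supply makes cells retain dye. A 60-minute pretreatment with 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS at the assay temperature works for this, with loading and efflux also in PBS for both treated and control cells.

Faster export may explain the larger shifts at 37°C, but this isn't established, and warmth could instead make the treatments more potent. Don't read a larger shift as more transporter activity. Include a dead-cell stain for each treatment at 37°C, and read an aliquot straight after loading to distinguish altered loading from blocked efflux.

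The 37°C advantage also holds for 200 µM MK-571 and 50 µM cyclosporin A, although both give clear shifts at 27°C. If your question concerns transport at insect temperature, 27°C with MK-571 works.

Warming does not help every assay. After thiol depletion with 100 µM N-ethylmaleimide at 27°C, the shift is larger when the assay also runs at 27°C. With a thiol-conjugated dye, 600 µM indomethacin shifts the same share of cells at both temperatures. Don't assume that the gain carries over to other strains, life stages or parasite species, but start there with 37°C and keep the 27°C arm.

To detect inhibitor-sensitive, energy-dependent carboxyfluorescein efflux in epimastigotes, run the assay at 37°C, and never call transport absent from a weak shift at 27°C alone.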